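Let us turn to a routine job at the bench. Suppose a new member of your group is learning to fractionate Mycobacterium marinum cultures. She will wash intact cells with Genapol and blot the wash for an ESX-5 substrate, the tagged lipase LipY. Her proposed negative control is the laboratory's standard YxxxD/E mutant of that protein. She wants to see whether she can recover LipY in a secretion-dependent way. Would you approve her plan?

You might hesitate, because losing release and losing extractability are different things. There is an ESX-5 substrate, encoded behind its own esx pair, whose motif mutant disappears from M. marinum culture medium and still comes out in Genapol. For substrates with that gene arrangement, we choose a construct lacking the pair as our default extraction control.

Now look at which protein she is using. It is LipY, and in this organism mutating the LipY motif does prevent its recovery in the Genapol extract. She is not inferring an empty wash from an empty supernatant. Her control is already established for the very fraction she will measure. We can debate whether the persistent material from that other substrate lies on the surface or inside the envelope, but neither answer affects her, because her mutant does not leave that extractable pool.

So I would approve the plan as written. She should grow the two strains, extract them side by side, run her usual blot and use the LipY motif mutant as the negative control.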